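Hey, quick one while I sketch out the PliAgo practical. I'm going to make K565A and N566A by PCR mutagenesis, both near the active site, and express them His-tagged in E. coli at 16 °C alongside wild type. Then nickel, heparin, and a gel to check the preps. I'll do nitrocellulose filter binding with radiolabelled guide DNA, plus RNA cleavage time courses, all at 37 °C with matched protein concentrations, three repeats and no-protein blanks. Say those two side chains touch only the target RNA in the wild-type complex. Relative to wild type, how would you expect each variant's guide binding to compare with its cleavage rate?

If this practical gave a wrong answer despite clean controls, I'd look first at folding, because a gel and matched concentrations show how much protein is present without showing how much works. A mostly misfolded prep would cleave slowly and mimic a lost contact. To explain a fivefold slowdown that way, though, roughly 80% would have to be inactive. That seems unlikely for single alanine replacements of exposed, RNA-facing side chains in protein expressed cold and recovered from heparin. Global misfolding should also reduce guide binding, which you're measuring at the cleavage temperature. A small local rearrangement could escape notice, but that would only limit how precisely I assigned the mechanism.

I'd also wonder whether saturating protein could hide weaker guide binding. That would matter for a single-point assay, but an ordinary titration spanning the Kd deals with it.

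So I expect both variants to bind guide DNA about as well as wild type, since the binary complex loses no contacts, while cleaving RNA more slowly because the target is less well held or positioned. The catalytic residues remain, so I'd expect some activity to survive. The contacts alone don't tell me the size of either drop or which variant suffers more.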